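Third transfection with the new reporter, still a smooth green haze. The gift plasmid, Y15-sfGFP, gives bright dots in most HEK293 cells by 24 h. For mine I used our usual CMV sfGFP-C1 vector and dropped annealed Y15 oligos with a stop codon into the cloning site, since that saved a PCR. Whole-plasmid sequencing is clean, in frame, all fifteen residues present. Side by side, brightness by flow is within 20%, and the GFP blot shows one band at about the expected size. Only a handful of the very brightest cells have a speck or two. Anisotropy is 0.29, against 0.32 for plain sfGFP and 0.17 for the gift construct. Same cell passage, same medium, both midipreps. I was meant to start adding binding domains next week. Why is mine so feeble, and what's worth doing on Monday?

The likeliest cause is that Y15 now sits at the extreme C-terminus, where it assembles poorly on sfGFP, for reasons that aren't clear. A C1 vector plus your stop codon gives sfGFP-Y15 with nothing after the peptide, whereas the gift, going by its name, has Y15 at the N-terminus. Your anisotropy shows little homo-FRET despite comparable expression, so assembly itself is weak, and a fourth transfection won't help.

On Monday, align the two full sequences, sending the gift for sequencing if needed. Confirm the tag position and compare the linkers and the sfGFP itself, especially residue 206. Standard sfGFP has valine there, and if your lab's version has the monomerizing lysine, losing weak dimerization could also cost you visible dots. That alone wouldn't explain your high anisotropy, since monomeric fusions still cluster.

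Then PCR the gift's entire coding region, with its Kozak sequence and exact linker, into your vector in place of sfGFP, or simply build on the gift plasmid. Either fixes all of those differences at once. If Y15 must follow sfGFP, order new oligos encoding Y15, HA (YPYDVPDYA), then the stop. That tail should restore assembly, though others may not. Compare with the gift at 24 hours, looking for dots in most cells and anisotropy near 0.17.

Building on the gift lets you start the binding domains on schedule. Add them after sfGFP, leaving Y15 at the N-terminus, and recheck each fusion. If one goes diffuse, cotransfect it with excess Y15-sfGFP as a scaffold, starting around 1:3.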